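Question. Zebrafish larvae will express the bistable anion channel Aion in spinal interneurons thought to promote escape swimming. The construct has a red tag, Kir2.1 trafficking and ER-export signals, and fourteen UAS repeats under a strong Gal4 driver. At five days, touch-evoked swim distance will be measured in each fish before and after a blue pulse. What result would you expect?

Model answer. Each animal serves as its own reference while already making large amounts of a foreign channel. A switchable protein need not be harmless at rest, since slight residual activity, or the burden of handling it, may matter when it is plentiful.

If the neurons promote escape, light should shorten swims. However, swims may be short beforehand, making the neurons seem less important than they are. In fish this is only a suspicion. It rests on one type of fly neuron, where Aion with these signals can impair baseline behavior at 20xUAS, for reasons still unproven.

The right dose depends on the protein. In flies, one starts this Aion at 5xUAS, which is sufficient, but starts the potassium channel KCR1 in its validated 20xUAS lines. Neither number can simply be transferred to fish. Therefore compare never-activated larvae with driver-only and effector-only siblings. If they differ, eliminate stray light, give 595 nm light to close the channel, and test again. Reduce expression if the difference persists, keeping the lowest tested level that gives normal initial swimming, adequate inhibition and recovery.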